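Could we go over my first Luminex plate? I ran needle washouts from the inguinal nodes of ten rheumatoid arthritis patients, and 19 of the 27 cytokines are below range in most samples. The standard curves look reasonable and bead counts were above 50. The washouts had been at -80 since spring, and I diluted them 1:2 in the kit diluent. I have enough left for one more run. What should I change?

Most likely the washouts are too dilute, since your curves and bead counts look fine. For the last run:

- Load them neat if the kit allows, with standards in matching buffer. This only gains twofold.
- Incubate overnight at 4°C with shaking, if supported, and add two lower standards.
- Spike one spare or pooled sample. Recovery around 70 to 130% argues against matrix interference.

Before thawing anything, compare the raw fluorescence with your blanks. Cytokines just above blank may be rescued this way. If your priority targets sit at blank, spend the remainder on a more sensitive assay, such as Simoa or MSD S-PLEX.

If you ran first passes taken without suction and also saved the second pass's first flush, that may hold more protein. This is uncertain in diseased inguinal nodes, so run a few side by side.

Storage since spring is unlikely to be responsible. Your eight measurable cytokines remain useful, and the rest should be reported as below range, not zero.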